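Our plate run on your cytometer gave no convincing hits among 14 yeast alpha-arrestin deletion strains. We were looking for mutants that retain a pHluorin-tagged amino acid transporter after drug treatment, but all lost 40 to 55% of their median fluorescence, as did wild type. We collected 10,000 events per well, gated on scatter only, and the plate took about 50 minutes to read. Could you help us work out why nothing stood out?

Such a uniform drop makes me suspect that a shared signal loss is masking differences. I'd check these in order:

1. pHluorin also dims when drug or starvation acidifies the cytosol. Read in glucose-containing medium and include a cytosolic pHluorin control.
2. Endocytosis continues during a 50-minute read. Plot medians against read order, then stagger dosing to match.
3. Scatter gates retain dead and nonexpressing cells. Gate on live singlets, inspect the histograms and subtract untagged autofluorescence. Your event count is plenty.
4. Arrestins overlap, so you may need combinations such as art1 bul1 bul2.

Before another full plate, run wild type and an endocytosis-defective end3 mutant with drug or solvent, and image them too. If end3 dims equally, the readout is at fault, and I'd switch to scoring GFP rims. If it stays bright, try earlier time points and combined deletions. Should those fail, try another nitrogen source, since adaptor requirements can vary with it. Cycloheximide-induced Can1 endocytosis, for example, needs Bul1/2 on ammonium but may bypass them on proline.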